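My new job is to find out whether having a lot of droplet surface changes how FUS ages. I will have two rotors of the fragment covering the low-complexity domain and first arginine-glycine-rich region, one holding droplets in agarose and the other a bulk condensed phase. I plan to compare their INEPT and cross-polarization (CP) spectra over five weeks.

Five weeks is the detail that catches my eye, because it is long enough for this fragment's INEPT to sharpen and grow. Both preparations show solid within hours of packing and spinning, and the mobile signal can still be gaining after CP stalls. In bulk the gain is smaller and the early dip barely appears. If I read INEPT as protein that has yet to solidify, I could wrongly conclude that surfaces slow aging.

Other groups' results are mixed, so I will test for the rise in both rotors. I need fresh, two-day and five-week integrals, taken with matched settings against an intensity reference, plus rotor weights to reveal evaporation. I will also freeze some starting protein. Any rotor whose INEPT increases beyond session error gets emptied at the end for a peptide-resolving gel beside that aliquot, since cleavage could mimic a difference between preparations.

I will fit four independent curves, with free CP starting values, and compare solid buildup using the two CP curves.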